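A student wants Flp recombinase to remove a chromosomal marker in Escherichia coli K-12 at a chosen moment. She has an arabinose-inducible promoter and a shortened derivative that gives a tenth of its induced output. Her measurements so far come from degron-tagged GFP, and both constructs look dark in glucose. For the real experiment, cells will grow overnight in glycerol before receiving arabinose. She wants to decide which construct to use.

**1. Does lower induced output make the derivative safer?**

It does not, because shortening a promoter can damage repression too. In yeast, GALL is about 50-fold weaker than GAL1 when induced yet leaks more in raffinose, probably because it loses one of the paired Gal4 sites needed for full Gal80 repression. Her bacterial promoters could rank either way, so she must measure them.

**2. Which measurement should decide?**

She needs steady-state fluorescence in glycerol, since glucose adds repression that her overnight culture will lack. Each promoter should drive a verified single-copy GFP without a degron, because degradation hides weak expression. She subtracts reporter-free cells in matching medium, then divides each uninduced signal by the corrected, fully induced parent signal. She chooses the tightest promoter that induces adequately, using the degron reporter to check speed and uniformity.

**3. Would undetectable fluorescence settle the matter?**

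No, a brief burst of Flp can cause permanent excision. She should score marker loss after glycerol growth and in an uninduced control at the final time point.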